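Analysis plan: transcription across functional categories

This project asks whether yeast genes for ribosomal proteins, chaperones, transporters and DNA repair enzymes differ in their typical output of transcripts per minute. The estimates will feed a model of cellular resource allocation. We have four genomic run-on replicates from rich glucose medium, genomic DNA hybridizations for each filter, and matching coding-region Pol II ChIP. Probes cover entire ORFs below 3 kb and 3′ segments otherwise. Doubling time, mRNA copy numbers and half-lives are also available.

Subtract the gap between the run-on and ChIP length curves, separately for each probe design, before summarizing any category. Run-on loses more signal with increasing ORF length than ChIP does, and genomic DNA normalization leaves this excess behind. Categories rich in short genes, such as ribosomal proteins, would therefore receive too much output in the model. Leveling the discontinuity at 3 kb would not prevent this, because the distortion continues on both sides.

**Preparation.** We will divide each filter's run-on values by its genomic DNA values, normalize, and average, without dividing by length. Both assays will be expressed as z-scores of log2 signal over their common genes. We will retain the run-on log2 mean and standard deviation (SD).

**Correction.** On each side of 3 kb, we will fit one lowess curve per assay against ORF length, using all shared genes in that class. The span will be 20%, or wider if unstable. Then:

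bias(L) = run-on curve(L) − ChIP curve(L)

rate = 2^[(run-on z − bias(L)) × SD + mean]

Smooth curves keep gene-specific activity from being replaced by occupancy, which includes idle polymerases. We will report 2^(bias × SD) as the fold distortion and omit the adjustment if the curves coincide.

**Validation.** Adjusted values must follow ChIP's length trend without an extra boundary jump. We will also examine Spearman correlations with H3K36me3 and independent Pol II data, before and after adjustment.

**Category estimates.** We will scale to the roughly 2,000 genes with the highest steady-state rates, given by copies per cell × ln2 × (1/half-life + 1/doubling time), with times in minutes. Scaling preserves ranks. We will then compare category medians.

**Limits.** The approach rests on one yeast platform, and its separate benefit has not been isolated. It assumes a real ChIP trend and uniform elongation speed. Double-stranded probes also capture antisense transcription.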